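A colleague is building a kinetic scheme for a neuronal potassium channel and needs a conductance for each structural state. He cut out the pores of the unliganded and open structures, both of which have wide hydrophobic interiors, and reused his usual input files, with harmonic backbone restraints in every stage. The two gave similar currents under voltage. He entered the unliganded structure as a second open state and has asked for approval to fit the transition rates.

The fit should wait, because the second open state may be a product of the input files. Restraints can stop inner helices from making the small approach that lets a hydrophobic interior dewet. A pore that would otherwise carry little current then looks open, and rates fitted around that assignment would describe the wrong scheme.

He should restart both systems from the end of restrained equilibration and free the whole protein. At least 200 ns without a field is needed, extended until hydration and pore geometry settle. Currents should then come from five to ten unrestrained trajectories per structure, each near 1 µs, at 300 mV in 1 M KCl.

I would accept a non-conducting assignment if the unliganded pore has markedly lower hydration and current than the open one. He must also exclude lipid intrusion and subunit separation, and show that any shrinkage is mild, repeatable and confined to the unliganded pore. If it stays wet and conducts, his assignment stands. Either way, the simulated conformation is only a candidate for a physiological state, so the scheme still needs checking against recordings.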